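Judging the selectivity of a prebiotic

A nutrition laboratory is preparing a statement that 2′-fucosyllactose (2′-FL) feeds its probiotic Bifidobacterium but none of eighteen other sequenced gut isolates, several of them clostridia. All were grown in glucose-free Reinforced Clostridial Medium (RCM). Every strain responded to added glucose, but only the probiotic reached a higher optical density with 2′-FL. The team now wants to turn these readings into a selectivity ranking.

A selectivity claim rests on its negatives, and a negative can depend on the basal medium. Clostridia that gain nothing from 2′-FL in RCM can consume it in yeast-Casitone medium. Glucose controls miss this because the oligosaccharide needs additional enzymes or transporters. The eighteen isolates are therefore undetermined until examined further.

Begin with the genomes. Find any intact GH95 fucosidase gene, then check both for a secretion signal peptide and for a fucosyllactose transporter with its binding protein. GH95 with either feature makes a strain a priority for retesting. GH95 with neither cannot be expected to reach the sugar and does not implicate the medium.

The decisive step is to run RCM alongside yeast-Casitone medium, which is YCFA without fatty acids. It contains 10 g/L Casitone and 2.5 g/L yeast extract, with bicarbonate, cysteine, salts, haemin and vitamins. Supply 1% 2′-FL, include a known user, and prepare no-sugar, glucose and uninoculated controls in each base. Follow growth for 48 hours. Within each medium, subtract the area under the no-sugar curve from that under the 2′-FL curve, and compare the difference with replicate scatter.

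Examine all supernatants, whatever the growth, by thin-layer chromatography beside uninoculated medium and 2′-FL, lactose and fucose standards. Accumulation of both products indicates only cleavage, whereas fucose alone is compatible with use of the lactose portion. Confirm fermentation by measuring acetate and butyrate against the no-sugar control.

Count a strain as a user when substrate loss accompanies extra growth or fermentation in either medium, stating where and how much. Reserve "use not detected" for sugar left intact in both while the known user consumes it. Only then rank selectivity, separately for each medium.

The evidence for masking is narrow, covering one species and one sugar, and its cause is unknown. Retesting may uphold the original claim, and neither outcome establishes what happens in the gut.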